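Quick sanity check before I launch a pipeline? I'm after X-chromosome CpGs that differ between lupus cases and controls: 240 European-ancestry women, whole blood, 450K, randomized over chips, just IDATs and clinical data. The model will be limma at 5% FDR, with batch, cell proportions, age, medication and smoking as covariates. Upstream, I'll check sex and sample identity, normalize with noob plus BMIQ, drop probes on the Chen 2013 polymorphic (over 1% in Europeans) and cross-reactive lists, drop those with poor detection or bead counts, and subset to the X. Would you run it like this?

The array registers fluorescence from probes bound to bisulfite-converted DNA. For a case-control difference in that signal to mean a methylation difference on the X, each probe must bind the right locus, and the sequence beneath it must be the same in both groups.

Does X inactivation upset that reading? Each value averages the active and inactive copies, but all participants are women and sex is being verified, so there is no mixing of male and female distributions. Noob and BMIQ operate within samples, and subsetting afterwards gives them the whole array to work with. Chip effects are addressed by randomization, and the obvious blood and treatment confounders are in the model.

Binding at the wrong locus is handled by the cross-reactive list, which comes from aligning probe sequences to the genome. That leaves the sequence under the probe. The polymorphic list depends on population variant calls, and those are often produced separately for the sex chromosomes. Does this list actually cover the X? Nothing in the plan establishes that, and I would not assume it.

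Would an omission be noticed? Probably not, because filtering happens before subsetting. The log would show many thousands of probes removed even if none lay on the only chromosome being tested. Detection and bead filters would not compensate, since a variant that destroys a CpG can give a bright, apparently unmethylated signal.

The consequence could be serious. Lupus has genetic risk loci on the X, so allele frequencies can differ between cases and controls even within European ancestry. Limma would report the resulting signal as differential methylation, and there are no separate genotypes with which to expose it.

Before launching, spend a few minutes joining the polymorphic list alone to the manifest and counting entries by chromosome. If X probes are flagged at a rate broadly comparable to autosomal ones, run as written. If they are absent or nearly so, substitute a mask built from European X-chromosome variants at the same 1% threshold, then run the rest unchanged.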